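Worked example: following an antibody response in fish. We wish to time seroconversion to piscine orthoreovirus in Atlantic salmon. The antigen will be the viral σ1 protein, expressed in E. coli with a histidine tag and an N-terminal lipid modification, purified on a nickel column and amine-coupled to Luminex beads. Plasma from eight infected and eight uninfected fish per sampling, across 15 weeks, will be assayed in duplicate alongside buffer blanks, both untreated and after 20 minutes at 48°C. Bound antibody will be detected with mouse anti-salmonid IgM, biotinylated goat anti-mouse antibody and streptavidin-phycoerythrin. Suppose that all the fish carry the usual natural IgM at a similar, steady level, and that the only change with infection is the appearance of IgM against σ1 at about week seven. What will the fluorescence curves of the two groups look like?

The detection antibodies report any salmon IgM retained on a bead, whatever its specificity. Natural IgM is abundant and polyreactive, and it can bind the lipid modification, the bead surface or traces of E. coli material carried through nickel purification. Plasma from uninfected fish should therefore read above the buffer blanks, and subtracting those blanks will not remove this background.

Such binding could mimic seroconversion only if it rose with infection, but here natural IgM is steady and similar in all fish. It adds approximately the same offset to both groups. It could hide seroconversion if it nearly saturated the beads or detector, but largely low-affinity binding in suitably diluted, washed samples is unlikely to leave so little room for an induced response.

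Heating raises a second question, because salmon IgM is less heat-stable than mammalian IgG. Twenty minutes at 48°C is nevertheless close to ordinary complement-inactivation conditions for salmonid plasma. It may reduce nonspecific binding and cost some specific signal, but nearly complete loss would be needed to erase the rise. That is unlikely, and the untreated aliquots would reveal it.

The uninfected curve should thus remain roughly flat for all 15 weeks, at a level above the buffer blanks. The infected curve should overlap it until about week seven, then climb clearly above it over the following samplings, probably levelling off or remaining elevated through week 15. Heated plasma should show the same pattern and similar timing, probably on a lower baseline. Seroconversion is read as the first sustained separation from the time-matched uninfected fish, at about week seven or the next sampling.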